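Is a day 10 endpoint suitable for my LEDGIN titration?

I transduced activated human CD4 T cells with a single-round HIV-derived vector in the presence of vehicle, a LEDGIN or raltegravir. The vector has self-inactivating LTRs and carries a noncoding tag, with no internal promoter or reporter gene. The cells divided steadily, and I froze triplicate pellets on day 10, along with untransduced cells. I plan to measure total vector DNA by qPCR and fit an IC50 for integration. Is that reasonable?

Best answer: Vector DNA in a late pellet is what remains after integration and several rounds of cell division. Proviruses are copied with the chromosomes, while unintegrated forms are degraded or diluted. The count tracks integration as long as cells carrying proviruses keep pace with their neighbors to a similar degree at every dose.

That condition can fail with an expressing HIV reporter in primary T cells. Expressing cells appear to be outgrown, so controls lose copies while cultures with drug-silenced proviruses keep them. Such experiments need Alu-LTR qPCR around day 3, with a repeat around day 7.

Your vector, however, has inactivated LTRs and no internal promoter or reporter. Its proviruses are effectively silent in every arm, so the drug has no expression burden to relieve. Go ahead with your day 10 pellets.

1. Extract genomic DNA from all samples in the same way, including the untransduced cells.
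2. Run qPCR for the vector and a single-copy autosomal gene, with standard curves and no-template controls. Confirm that the untransduced sample is negative.
3. Calculate copies per cell as 2 × vector copies/reference gene copies.
4. Check the highest raltegravir dose. If it is saturating, the signal should be near background, showing that little unintegrated DNA or carried-over plasmid remains. If a substantial signal persists, use an integration-specific assay on the same DNA.
5. Divide each treated value by the mean vehicle value from the same donor.
6. Fit a four-parameter logistic curve to those ratios against log concentration, and report the IC50 with its confidence interval. Fit donors separately if you have several.

Check your growth records as you would for any titration, since a dose that stalls division also slows the dilution of free vector DNA. With that routine check passed, you can read the curve as inhibition of integration.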